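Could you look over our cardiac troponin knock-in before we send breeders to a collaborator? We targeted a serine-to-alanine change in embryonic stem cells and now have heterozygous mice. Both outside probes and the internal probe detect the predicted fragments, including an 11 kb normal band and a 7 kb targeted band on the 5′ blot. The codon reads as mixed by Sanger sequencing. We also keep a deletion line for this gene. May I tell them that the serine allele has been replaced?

A Southern fragment's size describes only the DNA between two restriction sites. A tandem duplication extending beyond those sites could put both your 11 kb and 7 kb fragments on the targeted chromosome, and heterozygotes would show the same band sizes and mixed codon. Hold the claim until one of these tests supports it.

1. Cross to your deletion line, provided its assayed region is missing or distinguishable. The 11 kb band should vanish in knock-in/deletion pups. If it stays, a normal copy remains.
2. While they breed, compare that band in carriers and wild-type mice, correcting for loading. Half strength and a 1:1 normal-to-mutant ratio support replacement. Full strength and 2:1 indicate an extra copy. Your trace cannot measure this reliably.

If either is abnormal, map the rearrangement by genome sequencing, note any other genes included, and place the mutation by pulsed-field blotting. Then examine cDNA and both protein forms in knock-in/deletion hearts.

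For now, tell your collaborator that the mutation is present and the blots agree with correct targeting.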